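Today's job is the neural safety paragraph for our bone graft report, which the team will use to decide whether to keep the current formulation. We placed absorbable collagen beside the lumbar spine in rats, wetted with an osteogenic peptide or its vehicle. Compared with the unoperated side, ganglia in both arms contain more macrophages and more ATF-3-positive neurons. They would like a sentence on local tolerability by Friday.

I should withhold any claim that the formulation leaves ganglia unaffected, and request matched operations without collagen. Vehicle-wetted sponge can bring macrophages into neighboring ganglia and nerves, probably without touching them. Our ATF-3 staining does not clear it, because dissection alone can produce equal staining with a smaller infiltrate.

The number I need is day 7 macrophage density with vehicle sponge minus that with surgery only. Little is known across products. Meanwhile, I will write: "Macrophages increased in both implanted arms, with no detectable peptide effect. The vehicle-soaked carrier likely contributed, but this design cannot distinguish it from surgery."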